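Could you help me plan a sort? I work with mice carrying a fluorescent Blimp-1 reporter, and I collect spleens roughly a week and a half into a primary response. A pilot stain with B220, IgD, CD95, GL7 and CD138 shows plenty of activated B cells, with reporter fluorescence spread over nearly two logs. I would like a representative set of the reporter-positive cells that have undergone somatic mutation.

That spread arises because cells raise Blimp-1 as they move toward the plasma cell state. Those from germinal centers carry mutations and appear to lose GL7 along the way. Other activated cells, probably extrafollicular, express a little Blimp-1 while remaining mostly germline. A GL7-high gate therefore favors early stages, whereas ignoring GL7 lets unmutated cells in.

Begin with everything B220-positive, IgD-low and CD95-positive, and view GL7 and the reporter together. Let wild-type germinal center cells set the detection limit, and use the appearance of CD138 to guide the boundary between dim and bright. Keep bright cells whatever their GL7 level, but keep dim cells only if they are GL7-positive. Leave out the conventional B220-intermediate, CD138-positive plasma cells, which have few mutations at this stage. Record index data to refine that border.

Germinal center origin is inferred here, and the evidence for rejecting GL7-negative dim cells is slight. Sequence a handful from both accepted and rejected regions, comparing them with follicular B cells for background error and reporter-negative germinal center cells for typical mutation.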